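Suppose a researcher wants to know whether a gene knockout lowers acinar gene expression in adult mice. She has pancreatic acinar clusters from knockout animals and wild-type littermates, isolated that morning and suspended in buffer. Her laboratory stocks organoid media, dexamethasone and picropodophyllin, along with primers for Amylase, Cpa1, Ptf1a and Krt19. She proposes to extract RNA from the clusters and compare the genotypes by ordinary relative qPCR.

Her plan is appropriate. Drug timing becomes an issue when acinar cells have been expanded into duct-like organoids and must regain their identity. Such cultures receive dexamethasone and picropodophyllin for days 0–4 only, because longer exposure blunts late enzyme induction even as ductal markers fall. These clusters were isolated that morning and have never been expanded. They need no pulse, and treatment could distort the comparison, since dexamethasone reduces Ptf1a in fresh acini.

The analysis proceeds in the standard way.

1. Check viability and handle both genotypes alike. Keep the interval between isolation and lysis short and consistent, because acinar expression drifts outside the animal.

2. Pellet the clusters gently and lyse them promptly in a strongly denaturing reagent. The pancreas is rich in ribonucleases, making degradation the main practical threat to this measurement.

3. Purify the RNA, remove genomic DNA and check integrity. Reverse-transcribe equal amounts from each mouse.

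4. Amplify the four targets and a reference gene that is stable across genotypes. Include controls without template and without reverse transcriptase. Dilute the cDNA enough to bring the abundant enzyme transcripts within the validated range of each assay.

5. Average the technical replicates and subtract reference Ct from target Ct to obtain one ΔCt per gene for each animal.

6. Subtract the mean wild-type ΔCt from the mean knockout ΔCt to obtain ΔΔCt. Provided amplification is close to doubling each cycle, relative expression is 2^(−ΔΔCt).

7. Perform statistics on the ΔCt values, treating the mouse as the experimental unit, and report fold changes with confidence intervals.

A ratio convincingly below 1 for Amylase, Cpa1 or Ptf1a indicates lower expression in the knockout preparations. If Krt19 is also raised, tissue sections can help distinguish altered acinar cells from a greater share of ducts. The researcher can go straight to extraction.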